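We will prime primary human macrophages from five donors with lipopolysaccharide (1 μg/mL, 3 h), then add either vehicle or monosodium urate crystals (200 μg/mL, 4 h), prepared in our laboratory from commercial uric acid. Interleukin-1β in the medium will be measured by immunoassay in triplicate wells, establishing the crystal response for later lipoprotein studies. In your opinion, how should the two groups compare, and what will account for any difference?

The prime-then-crystal assay was established largely in mouse macrophages, THP-1 cells and human monocytes. It relies on cells that make pro-interleukin-1β, engulf crystals and assemble the NLRP3 inflammasome. Primary human macrophages do all three. Unlike fresh monocytes, they release little interleukin-1β with lipopolysaccharide alone, which favours a low baseline.

Laboratory-made crystals could carry endotoxin. To explain a difference, however, it would have to add materially to the 1 μg/mL already given to both groups. Even heavy contamination, say 10 ng per mg of crystals, would contribute only 2 ng/mL to cells already saturated with that stimulus, and would not supply the missing second signal.

The method also assumes crystals small enough to engulf. Conventional crystallization from alkaline uric acid usually yields suitable needles, which polarized microscopy can confirm. Size will affect potency but is unlikely to abolish the response at 200 μg/mL.

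Crystal-treated wells should therefore contain clearly more interleukin-1β than vehicle wells, roughly severalfold or more, with the magnitude varying by donor. Priming supplies the precursor, while crystal uptake, lysosomal damage and potassium efflux activate NLRP3 and caspase-1, producing cleavage and release. The difference can reasonably be attributed to the crystals.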